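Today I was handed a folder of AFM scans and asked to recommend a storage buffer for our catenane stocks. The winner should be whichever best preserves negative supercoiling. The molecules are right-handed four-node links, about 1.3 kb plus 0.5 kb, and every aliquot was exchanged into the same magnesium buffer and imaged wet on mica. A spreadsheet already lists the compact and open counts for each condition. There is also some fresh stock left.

Ranking by compactness could make me recommend the most damaging buffer. Small supercoiled rings shed most plectonemes on magnesium-treated mica. Right-handed linking promotes a positive fold that negative supercoiling resists, so nicked catenanes may be the bunched ones.

I will check plectoneme survival with unlinked plasmids, then image fresh and deliberately nicked catenanes as references. If nicking raises clustering, I will count excess clustering against a buffer. Since this behavior is known for only one geometry, I will confirm the ranking on a gel before recommending anything.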